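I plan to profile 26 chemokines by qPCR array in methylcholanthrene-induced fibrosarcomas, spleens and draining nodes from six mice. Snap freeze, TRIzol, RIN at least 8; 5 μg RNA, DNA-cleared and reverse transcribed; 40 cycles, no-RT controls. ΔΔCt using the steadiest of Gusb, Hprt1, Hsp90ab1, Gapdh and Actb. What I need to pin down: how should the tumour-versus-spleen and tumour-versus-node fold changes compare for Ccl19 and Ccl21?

Ccl19 and Ccl21 are made constitutively by T-zone stromal cells, with additional Ccl21 from lymph node high endothelial venules and lymphatics. T zones occupy much of a node but less of the spleen, where red pulp dilutes their RNA. Fibrosarcomas generally lack this organized stroma, although lymphatics and infiltrating cells can contribute some transcript.

Reference genes may differ between these tissues, with Gapdh particularly likely to be higher in tumour. However, the steadiest of five should leave a bias of roughly twofold or so, whereas the expected tumour deficits are tenfold or more. That could alter the exact values but is unlikely to reverse them. The tumour value also cancels when the two fold changes are compared, leaving only node versus spleen.

Tumour drainage can reduce nodal expression of both chemokines. This may narrow the gap between node and spleen, but should leave nodes far above the tumour.

Both genes should therefore be strongly lower in tumour in both comparisons, roughly by one to two orders of magnitude or more, with the larger drop against draining node. The node–spleen gap is likely to be a few-fold and clearest for Ccl21. If tumour Ct values exceed about 35, the reductions are best reported as minimum estimates.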